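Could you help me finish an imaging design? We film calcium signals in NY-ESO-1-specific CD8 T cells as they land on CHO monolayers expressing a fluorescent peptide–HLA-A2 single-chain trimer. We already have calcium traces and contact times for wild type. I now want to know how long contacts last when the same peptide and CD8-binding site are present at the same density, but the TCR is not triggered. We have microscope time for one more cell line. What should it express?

Use your NY-ESO-1 trimer with V152E, numbered from the start of the mature heavy chain. Very little agonist is needed for a calcium signal, so partial impairment will not do. The familiar hotspot mutation K66A can leave residual recognition, and it can reduce surface expression despite the peptide linker. Either fault could alter contact times.

Qualify the line before booking the microscope.

1. Sort stable clones for high surface HLA-A2 matched to wild type. Use antibody staining, because the fluorescent tag also reports protein inside the cell.
2. Coculture them with your T cells for about three hours. Require CD107a, IFN-γ and TNF all to match the background with untransfected CHO cells.
3. Verify CD8 function by checking that a nonstimulatory V152E trimer boosts the response to a little coexpressed wild-type agonist.

The evidence for V152E extends to just two specificities, so also compare your calcium traces against an untransfected monolayer. Keep agonist off the control cells you film, since the mutant can still enhance responses to it.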